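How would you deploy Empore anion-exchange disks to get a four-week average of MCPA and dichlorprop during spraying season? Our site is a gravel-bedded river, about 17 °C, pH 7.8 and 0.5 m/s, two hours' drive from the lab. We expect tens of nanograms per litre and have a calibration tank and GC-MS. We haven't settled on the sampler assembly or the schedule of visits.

Best answer: Low concentrations and a distant site will push you towards maximum exposure for the longest possible time. Those aims can conflict. Leaving a collector unprotected speeds uptake, but also brings equilibrium closer and exposes the material to whatever may damage it.

With these disks, in a river like yours, structural failure can begin after about seven days if they are left bare. That figure is approximate and the cause is unresolved, but you could drive out after a fortnight to disks you can hardly process. Any that had neared equilibrium would understate a steady concentration. Bare disks are best kept for yes-or-no checks of one to four days.

For your average, soak 0.2 µm polyethersulfone membranes overnight in methanol, rinse them, and mount them over wet, conditioned disks. Calibrate the complete sampler in spiked river water to obtain each compound's sampling rate, Rs, and half-time to equilibrium. Expect roughly 0.04–0.11 L/day through 15 cm².

Let the shorter half-time set your visits. Covered disks can last sixteen days, yet half-times can be as short as six, so budget for five consecutive deployments. Stretch to ten days or so only if including the later calibration points barely changes the slope. Calculate M/(Rs × t) for each deployment, with M the collected mass, and average the results weighted by duration.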